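When you sort cancer cells by ploidy after severe hypoxia and expand the fractions, the exposed diploids look like the natural control for their tetraploid siblings. Don't count on them staying unchanged. In one Ewing sarcoma line, they have normal-sized nuclei just after sorting, but after 6–10 passages in normal oxygen their nuclei are enlarged and resemble those of the exposed tetraploids. Diploids that were never hypoxic do not shift. A check made only at sorting therefore misses the drift, and using the exposed diploids as the later reference hides enlargement in both fractions.

The drift depends on the earlier exposure, but its cause is unknown. Hypoxia may leave a lasting change that makes diploids become polyploid later. Alternatively, a few polyploid cells may enter the diploid gate and outgrow the rest. Nuclear size alone cannot separate these explanations, and it does not establish ploidy or show that the two fractions behave alike. Either way, you need a reference that was never exposed.

1. Sort diploids and tetraploids from both exposed and unexposed cultures. Combine a DNA stain with a cell cycle reporter, such as FUCCI, because tetraploid G1 cells and diploid G2/M cells have the same DNA content.
2. Measure nuclear area in all four fractions, against the parental line, just after sorting and again at the passage of use. Use passage-matched, never-exposed diploids as the reference, and confirm that they stay stable.
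3. Compare each fraction with its own early values to see which one moved. If the exposed diploids have enlarged, measure their DNA content.

Never-exposed diploids differ from exposed tetraploids in both ploidy and exposure, so test the unexposed tetraploids before attributing any behaviour to ploidy alone. On limited evidence, this line's exposed tetraploids spread to bone in mice, while its unexposed ones do not.

If you need exposed cells that are still diploid, verify their ploidy at use. Working straight after sorting is the first thing to try, although the cells could drift during a long assay.

The drift is known in cultured SK-ES-1 cells sorted after 24 hours at 0.1% oxygen. How soon it begins is not established, nor is whether it occurs in other lines or after milder or cycling hypoxia, so run the check in those settings too.

Decide at the passage of use. If neither diploid fraction has shifted, proceed, keeping the unexposed reference. If both have shifted, examine your culture, sorting and imaging. If only the exposed diploids have enlarged, stop treating them as a diploid control.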